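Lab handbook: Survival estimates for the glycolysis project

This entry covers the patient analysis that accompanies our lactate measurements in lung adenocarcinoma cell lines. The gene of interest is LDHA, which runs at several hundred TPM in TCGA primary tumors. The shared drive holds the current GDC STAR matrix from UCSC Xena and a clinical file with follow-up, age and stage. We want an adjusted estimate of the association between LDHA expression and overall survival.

Annotation and read assignment can reorder patients when a gene has very few reads. Around 1 TPM or below, that is a reason to compare survival models across separate quantifications. LDHA is hundreds of times more abundant, so read scarcity is not a concern, and the usual analysis of the current release is appropriate.

1. Keep one primary tumor per patient and join the clinical file, so that nobody is counted twice and normal tissue is excluded.
2. Use the expression values as supplied, because Xena has already applied log2(TPM + 1).
3. Standardize with z = (x − mean)/SD among the included patients, so that the hazard ratio describes a one-standard-deviation increase.
4. Fit a Cox model with z, age and stage. Leave expression continuous, since splitting it discards information.
5. Check proportional hazards, and stratify on stage if it fails, because the model otherwise assumes its effect is constant over time.
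6. Record the hazard ratio, 95% confidence interval, numbers of patients and deaths, pipeline and release, so that a colleague can reproduce the work.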